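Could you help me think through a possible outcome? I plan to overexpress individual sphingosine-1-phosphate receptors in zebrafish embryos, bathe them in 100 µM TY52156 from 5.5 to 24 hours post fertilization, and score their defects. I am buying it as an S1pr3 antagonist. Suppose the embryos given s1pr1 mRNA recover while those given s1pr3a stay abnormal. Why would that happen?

Most people would first suspect swapped tubes and repeat the injections. However, this is how TY52156 behaves in that assay. At 100 µM it rescues S1pr1 overexpression, but not that of S1pr2, S1pr3a or S1pr5a. Its effect on S1pr3b has not been established.

Nobody knows why it departs from its mammalian label. Fish receptors may differ, or the high dose, drug delivery and indirect readout may be responsible. Rescue does not prove binding, so your experiment would not settle the reason.

You can still find out whether the drug serves your purpose. Treat control and verified s1pr1 knockout embryos with vehicle or 1, 10, 30 and 100 µM, and score the process you ultimately want to study. If treatment reproduces the knockout phenotype and adds nothing in knockouts, keep the lowest effective dose. Additional effects suggest other targets or incomplete editing. If only the knockout has a phenotype, try fresh stock or injection before changing compounds.

Proceed with TY52156 as a candidate S1pr1 blocker, and name that receptor only if the knockout agrees.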